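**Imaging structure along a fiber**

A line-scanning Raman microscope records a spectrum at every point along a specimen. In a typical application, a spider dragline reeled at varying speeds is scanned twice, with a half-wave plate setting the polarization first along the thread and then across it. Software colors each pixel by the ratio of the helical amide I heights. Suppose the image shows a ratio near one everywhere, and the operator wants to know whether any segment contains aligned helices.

A featureless image cannot settle this. Within one pixel, aligned α- and 3₁-helices can offset each other's amide I polarization.

Fit each pixel's two spectra jointly and also map (I∥ − I⊥)/(I∥ + I⊥) at 1266, 1241 and 1416 cm⁻¹, remembering that 1241 cm⁻¹ includes β-sheet. Segments clearly polarized at both 1266 and 1416 cm⁻¹ contain oriented helices, probably of both types. Label a segment consistent with random only where every helical map is near zero with little uncertainty. Evidence for this offsetting is limited, so test each specimen this way.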